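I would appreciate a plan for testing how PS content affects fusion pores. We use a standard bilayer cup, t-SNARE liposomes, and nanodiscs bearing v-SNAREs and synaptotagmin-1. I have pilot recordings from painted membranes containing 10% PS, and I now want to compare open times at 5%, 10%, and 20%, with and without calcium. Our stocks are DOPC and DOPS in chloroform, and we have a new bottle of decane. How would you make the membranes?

Most people would paint these membranes from decane, and that is the right choice here. Painting becomes unreliable when a required lipid, such as saturated DPPS, will not dissolve. That lipid has to be dried onto the aperture from water, with decane added last. Your PS is DOPS, and both it and DOPC dissolve in decane, so carry on as in your pilot.

1. Combine the chloroform stocks in glass vials at DOPC:DOPS mole ratios of 95:5, 90:10, and 80:20.
2. Evaporate the chloroform under nitrogen in a hood, then remove the remainder under vacuum.
3. Dissolve each film in decane at the same total concentration, for example 30 mM, and check that the solutions are clear.
4. Prime the aperture of a clean cup with a little of the appropriate solution and let it dry.
5. Mount the cup. Use 25 mM HEPES at pH 7.4 on both sides, with 10 mM KCl in trans and 100 mM KCl in cis.
6. Paint the lipid solution across the hole and watch the capacitance rise as the film thins.
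7. Add t-SNARE liposomes to cis, allow them to fuse as you normally do, and wash out the excess.
8. Once the baseline is quiet, introduce the nanodiscs. Use less t-SNARE next time if several pores open together.
9. Record without calcium and with 0.5 mM free calcium, keeping the voltage and temperature constant.

Keep the preparation identical across the series, so that PS content is the only planned difference. Give each mixture its own brush, vary the order between days, and collect several independent membranes per condition. Treat each membrane as a replicate when comparing open times, because openings from one pore are not independent tests of composition.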